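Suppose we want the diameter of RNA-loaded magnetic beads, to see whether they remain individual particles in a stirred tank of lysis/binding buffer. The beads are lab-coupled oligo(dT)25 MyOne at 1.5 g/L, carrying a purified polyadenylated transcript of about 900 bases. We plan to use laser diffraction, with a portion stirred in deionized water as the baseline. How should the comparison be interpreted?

A hasty comparison would take the water reading as the size of one bead, when it is really the size of a clump.

The instrument sizes whatever travels as one object. For N beads of diameter d packed at volume fraction φ, the cluster diameter is roughly D = d(N/φ)^(1/3). A baseline therefore gives d only if the beads travel alone.

Salt screening suggests that they should do so in water, where charge repulsion reaches furthest. These beads do the opposite. They reach several micrometres within minutes in vigorously stirred water and remain single in stirred high-salt SDS buffer. Adsorbed SDS might protect them, though that explanation is untested.

It follows that both suspension and dilution need the buffer: 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, pH 7.5. The beads must also start apart, which stirring cannot ensure after cold storage. Apply a sonic probe at 52.3 kW/m³ to 0.4 L for 1 minute before each test, then judge the size in buffer against the nominal 1 µm.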